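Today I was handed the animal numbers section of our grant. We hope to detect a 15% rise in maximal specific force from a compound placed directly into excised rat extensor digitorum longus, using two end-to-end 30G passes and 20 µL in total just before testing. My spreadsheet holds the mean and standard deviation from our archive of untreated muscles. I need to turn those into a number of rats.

Using the archive mean would leave us underpowered. Thin as the needle is, those passes alone should remove about 30% of maximal force. Reducing the volume is unlikely to help, because this much saline costs nothing detectable.

My target difference is therefore Δ = 0.15 × 0.7 × archive mean. For 80% power at two-sided 5% significance, I need about 16 × SD²/Δ² rats per independent group. With unchanged SD, that doubles the uncorrected number.

The 0.7 is only weakly established, so I'll check it and the SD in untreated, needle-only and vehicle pilots at 100–200 Hz, where the deficit shows.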